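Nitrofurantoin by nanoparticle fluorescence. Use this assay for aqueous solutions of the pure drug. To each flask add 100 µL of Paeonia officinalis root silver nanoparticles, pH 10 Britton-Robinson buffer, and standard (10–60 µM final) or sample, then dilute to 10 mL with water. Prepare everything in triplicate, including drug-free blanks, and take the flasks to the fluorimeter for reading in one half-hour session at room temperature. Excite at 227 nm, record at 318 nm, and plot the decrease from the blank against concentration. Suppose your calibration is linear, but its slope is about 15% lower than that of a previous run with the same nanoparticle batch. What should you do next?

Let's ask what sets this slope. We are plotting an absolute loss of fluorescence, so it scales with lamp output, detector gain and the amount of nanoparticles added. If the blank is 15% dimmer, the slope falls by 15% with no change in the drug's behaviour. Nitrofurantoin also absorbs at these wavelengths, so some dimming is probably an inner-filter effect, but with pure drug that applies equally to standards and samples.

Could the signal still be developing while our flasks wait? Absorption is immediate, and molecular quenching is normally fast compared with making up flasks. Nitrofurantoin can degrade in alkali and light, but little loss is likely in half an hour at pH 10 and room temperature, away from strong light. Drift large enough to matter would tend to separate replicates or bend the line with reading order. A lower but linear slope gives us little reason to suspect it, and rereading the first standard at the end checks it cheaply.

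Could the standard stock be weak? That would bias our samples, but it is less likely than an ordinary change in intensity between runs. We can divide each run's slope by its blank: agreement points to simple scaling, while a remaining gap would justify checking a fresh stock.

So we go ahead and read the samples against today's calibration and today's blanks, keeping them within 10–60 µM. We note the slope change, but it does not by itself call for a correction or a repeat.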